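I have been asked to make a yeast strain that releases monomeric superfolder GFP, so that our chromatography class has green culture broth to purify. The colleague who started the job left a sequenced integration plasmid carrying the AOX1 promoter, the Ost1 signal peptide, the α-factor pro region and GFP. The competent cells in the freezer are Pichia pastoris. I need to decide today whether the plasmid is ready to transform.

When does this leader cost yield? In wild-type Saccharomyces cerevisiae, it loses more GFP through Vps10 to the vacuole than Ost1 alone does, and the pro region's help with entering the endoplasmic reticulum is redundant behind Ost1. My cells are Pichia, however, where vacuolar GFP is negligible and this hybrid secretes well, leaving little inside.

I will transform the plasmid as it stands. Experience differs among labs, so I will confirm yield and band size on my routine blot of broth and cells. A different protein would call for comparing leaders afresh.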